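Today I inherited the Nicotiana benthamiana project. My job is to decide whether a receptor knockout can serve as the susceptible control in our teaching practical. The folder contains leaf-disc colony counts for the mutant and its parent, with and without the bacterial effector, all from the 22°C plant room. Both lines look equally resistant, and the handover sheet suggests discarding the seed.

Backup resistance can fail at a lower temperature than the receptor it conceals. Arabidopsis Col-0 missing RPS4 can withstand DC3000(avrRps4) at 22°C, helped partly by its accession-specific SNC1, but be wholly susceptible at 24°C. So these counts can't justify discarding anything.

I'll grow and infect both lines at each of those temperatures, edging warmer if they still match, provided the parent keeps resisting. Evidence across labs is inconsistent, and my species may have no such window, so I'll repeat any separation before building a class around it.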